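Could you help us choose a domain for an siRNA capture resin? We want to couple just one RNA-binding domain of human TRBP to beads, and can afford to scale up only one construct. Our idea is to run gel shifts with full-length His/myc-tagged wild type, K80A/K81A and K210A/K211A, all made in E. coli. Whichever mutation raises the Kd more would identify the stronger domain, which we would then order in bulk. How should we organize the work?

Hold the order until you know whether those Kd values describe comparable complexes. Both mutants bind siRNA in one step, roughly 50 to 100 times more weakly than wild type's first step, yet they build larger complexes that gain protein as its concentration rises. Ranking such values does not rank the domains you would put on beads.

1. Titrate the three proteins up to 1,300 nM against 0.5 nM labeled siRNA, and compare them on one native gel. Expect the mutant bands to lag at the top concentration, despite the nearly equal protein masses.

2. Measure complex size, because this determines whether your ranking is usable. On Superdex 200 in 150 mM NaCl, run 300 nM siRNA with each protein at 330, 650 and 1,300 nM. Wild type keeps its position between the last two, whereas a growing complex comes off progressively earlier. Rely on that trend, as the extra RNA may favor species other than those on the gel.

3. Run siRNA alone to locate the free duplex, and each protein alone to see whether it is large without RNA. If a mutant is, repurification or a different substitution is the first remedy to try.

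4. Calculate ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] only between steps with the same number of proteins per RNA. Record any larger or growing complex by apparent Kd and size, and leave it out of the purchasing decision.

5. Make small batches of isolated dsRBD1 and dsRBD2. This is the first alternative I would try for measuring each domain's own binding, and it resembles your intended product. Verify that each is monomeric, then titrate both against your siRNA in the capture buffer.

Take the tighter-binding monomeric domain into a small bead trial, and place the bulk order once it captures your siRNA.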